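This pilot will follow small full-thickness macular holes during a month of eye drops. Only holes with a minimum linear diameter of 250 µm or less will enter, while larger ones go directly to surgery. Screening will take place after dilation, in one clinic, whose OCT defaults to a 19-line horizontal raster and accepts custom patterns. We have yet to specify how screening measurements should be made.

Review: You have an upper limit on size, and an instrument that, left alone, looks along one axis. Anything oblong can pass such a limit by presenting its shorter side. The mistakes therefore run mostly towards admitting things that are too big.

With the default scan, you would enrol some medium holes as small, postponing operations that you meant to offer promptly.

Define the diameter as the narrowest gap in the widest meridian. Only about one such meridian in four is near horizontal, and a standard raster reading just under 250 µm often belongs above it. Specify about 24 radial sections, centred by hand, with a fixation target for the fellow eye. Reject decentred scans. Select the widest section in the 1:1 µm display, measure its waist clear of any operculum, and decide eligibility on that figure.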